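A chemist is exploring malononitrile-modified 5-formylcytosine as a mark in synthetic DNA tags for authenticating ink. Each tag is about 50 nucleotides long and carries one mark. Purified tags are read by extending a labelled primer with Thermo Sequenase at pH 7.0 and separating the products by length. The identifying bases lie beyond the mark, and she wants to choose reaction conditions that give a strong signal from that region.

Signal beyond the mark requires both insertion opposite it and continued extension. Either A or G can be inserted, but the polymerase pauses after A. Thus the familiar reading of this adduct as T points to the wrong nucleotide to supplement.

For competing substrates, each insertion rate is proportional to efficiency multiplied by concentration. Taking A as roughly 1.7 times as efficient as G, and dividing its rate by their sum, gives:

Fraction receiving A ≈ 1.7[dATP]/(1.7[dATP] + [dGTP]).

A dATP:dGTP ratio of 4:1 gives about 85%, 1:1 gives about 60%, and 1:4 gives about 30%. The preference is weak enough for concentration to overturn it.

She should therefore choose 37.5 µM dATP and 150 µM dGTP, with 75 µM each of dCTP and dTTP, and allow two hours at 60 °C for slow insertion.

The factor 1.7 is borrowed from the related KlenTaq enzyme, and the formula estimates insertion only. She should check actual stalling without terminators. Lowering the ratio further may help until dATP scarcity causes other stops. Another enzyme, pH or longer tag requires retesting.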